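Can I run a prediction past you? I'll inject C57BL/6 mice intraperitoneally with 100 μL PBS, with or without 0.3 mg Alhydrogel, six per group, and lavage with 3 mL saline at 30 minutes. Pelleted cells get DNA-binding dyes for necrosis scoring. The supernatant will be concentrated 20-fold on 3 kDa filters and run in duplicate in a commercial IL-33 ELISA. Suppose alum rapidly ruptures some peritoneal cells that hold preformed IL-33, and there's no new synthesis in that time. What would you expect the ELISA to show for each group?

IL-33 is stored in the nucleus and gets out when a cell loses its membrane integrity. The full-length protein needs no processing to be released, so 30 minutes is enough on your assumption. At about 30 kDa, or roughly 18 to 20 kDa after cleavage, it will stay above a 3 kDa filter. Your 3 mL becomes at most about 150 μL, which recovers much of the sensitivity lost in the lavage and covers duplicate 50 μL wells.

The filter will also concentrate other large material, so I wonder whether leftover alum or cell contents could give a false signal. They would have to hold the detection reagents in a blocked well through several washes. Alhydrogel forms micrometre-sized aggregates that stick to cells and proteins, so much of it will remain in the mouse or come down with the pellet. As for the cell contents, a sandwich ELISA needs two antibodies to recognise the target, and these kits are generally built for protein-rich samples such as serum. Even concentrated twentyfold, lavage should contain less protein than that. Any remaining alum is more likely to adsorb a little IL-33 and lower the reading. I don't see those materials producing a convincing false difference.

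So I'd expect the PBS group to be low, perhaps at or below the detection limit, with a little release possible from the needle and lavage. The alum group should read higher, alongside a larger fraction of dye-positive cells. I couldn't give you a concentration or fold change, because those depend on how many of the ruptured cells held IL-33 and how much you recover. Divide by each sample's actual concentration factor to express the result per mL of lavage. A rise this early, together with the necrosis, is just what release of preformed IL-33 predicts.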